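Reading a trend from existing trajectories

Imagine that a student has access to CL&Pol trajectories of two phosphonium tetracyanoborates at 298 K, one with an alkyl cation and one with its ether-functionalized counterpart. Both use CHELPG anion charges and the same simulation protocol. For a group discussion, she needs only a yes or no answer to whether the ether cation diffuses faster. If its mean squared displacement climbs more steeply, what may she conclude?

She may conclude that the ether cation is the faster one. How much a model must get right depends on the question put to it.

CHELPG anion charges do cause trouble in polarizable simulations of these liquids at 298 K. The anions tend to gather together, and diffusion falls short of experiment by a factor of several. Anyone who needs actual coefficients, or the size of the ether's advantage, should use atomic dipole moment corrected Hirshfeld (ADCH) anion charges and scale only the cation–anion Lennard-Jones well depths. Even the ratio between the cations shifts with the charge scheme.

The student, however, needs only the direction, and the ether cation leads under both schemes. New simulations would give her the same answer.

She should proceed in the usual way, discarding equilibration, plotting each cation's mean squared displacement from unwrapped coordinates, and comparing slopes where the curves are linear. Once she has seen that the difference exceeds the sampling noise, she should answer yes on the strength of the trajectories she already has.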